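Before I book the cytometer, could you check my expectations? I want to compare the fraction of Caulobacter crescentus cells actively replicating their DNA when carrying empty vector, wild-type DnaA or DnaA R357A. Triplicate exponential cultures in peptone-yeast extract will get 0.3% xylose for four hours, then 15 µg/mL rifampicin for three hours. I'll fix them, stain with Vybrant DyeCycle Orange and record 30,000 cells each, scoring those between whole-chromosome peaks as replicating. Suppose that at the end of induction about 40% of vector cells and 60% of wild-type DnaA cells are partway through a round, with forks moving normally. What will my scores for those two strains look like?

At first glance, you would expect about 40% and 60% between the peaks, since a cell partway through replication has an intermediate amount of DNA. But would it still be partway through when you fix it? Rifampicin blocks new initiation while letting existing forks continue. A Caulobacter round takes very roughly an hour or so in this medium, so three hours gives normally moving forks ample time to finish.

A cell that was copying its single chromosome will therefore land in the two-chromosome peak, alongside cells that had already finished. Any that initiated extra rounds will land at higher whole numbers. The wild-type DnaA strain may have more cells in those peaks, but your between-peak gate won't count them.

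Both strains will therefore score near zero, apart from background from peak overlap, and the real difference will be hidden. Fix an aliquot immediately after induction, without rifampicin, and estimate the replicating fraction from that histogram. Keep the treated aliquot for locating the chromosome peaks and counting origins.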